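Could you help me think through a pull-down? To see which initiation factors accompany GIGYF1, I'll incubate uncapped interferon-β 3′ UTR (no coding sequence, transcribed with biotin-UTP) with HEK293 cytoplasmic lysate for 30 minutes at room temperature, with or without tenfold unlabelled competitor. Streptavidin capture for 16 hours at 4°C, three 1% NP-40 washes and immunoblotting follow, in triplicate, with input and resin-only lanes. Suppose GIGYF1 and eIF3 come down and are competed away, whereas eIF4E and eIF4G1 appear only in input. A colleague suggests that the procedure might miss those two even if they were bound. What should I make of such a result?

The colleague's suggestion could apply at two stages, detection and recovery. Clear input bands show that both antibodies work and that both proteins are present. Sensitivity still matters, because a pull-down may recover only a small share of a protein. However, if the input lane represents roughly 1% of the lysate used and gives a strong band, an empty pull-down lane sets a useful upper limit. A short input dilution series would make that limit explicit.

Loss during recovery would have to remove nearly all of both proteins while sparing GIGYF1 and eIF3. Three NP-40 washes at ordinary salt are mild, and eIF4E and eIF4G1 normally remain associated in such buffers. Overnight capture could allow some dissociation or eIF4G1 proteolysis, but the proteins remain at equilibrium with the lysate until washing, and intact eIF4G1 in the unbound fraction would exclude serious degradation. Fleeting contacts could be missed, but selective loss of a stable complex is unlikely.

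The bait offers a simpler explanation. It has no cap for eIF4E to recognise, so little eIF4E is expected whether or not GIGYF1 is present. eIF4G1 could still arrive through eIF3 or its own RNA binding, which makes its absence somewhat more informative, although nothing guarantees that it would bind this RNA without GIGYF1.

The result is best taken at face value: GIGYF1 and eIF3 associate with this UTR in a competable manner, without detectable stable association of eIF4E or eIF4G1. That is consistent with eIF3 accompanying GIGYF1 independently of eIF4F. It does not establish that the two share a complex, or that GIGYF1 displaces eIF4E or eIF4G1 from capped mRNA. Those further claims would need GIGYF1 co-immunoprecipitation with RNase treatment, and a capped bait compared in lysates with and without GIGYF1.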